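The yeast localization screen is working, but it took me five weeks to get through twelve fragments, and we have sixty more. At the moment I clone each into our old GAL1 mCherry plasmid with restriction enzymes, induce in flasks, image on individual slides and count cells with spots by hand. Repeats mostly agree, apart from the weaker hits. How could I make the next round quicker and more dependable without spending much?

Move the whole screen into 96-well format and clone by gap repair in yeast, which should save the most time. Order primers in a plate with 35 to 40 bases of vector homology, then transform each PCR product with about 50 to 100 ng of doubly cut vector using lithium acetate. Include a vector-only control, check junctions by colony PCR and carry three colonies per fragment forward. Sequence the hits and any negatives your conclusions depend on.

Before making all sixty, check whether the weak hits are real. GAL1 overexpression can produce aggregates, and mCherry itself encourages puncta in some fusions. Retest two weak hits, a strong hit and a negative with shorter induction and with monomeric GFP or mNeonGreen. If spots depend on mCherry, change the tag now. If the backbone is 2-micron, switch to CEN to reduce copy number variation, or integrate if it is still noisy.

Grow 0.5 ml cultures in shaken deep-well plates in selective medium with 2% raffinose, which avoids the lag after glucose. Dilute, let them reach log phase and add 2% galactose for a fixed time, starting with two hours. Add extra adenine if the strain is ade2, to reduce autofluorescence. Image in concanavalin A coated glass-bottom plates, staggering induction by row. With an upright microscope, use multiwell slides or several agarose pads per slide.

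Replace hand counting with Cellpose for outlines and CellProfiler or Fiji for spots, all free. Tune the settings against your twelve scored fragments, then lock them. Aim for 200 cells per clone and record each cell's brightness, so you can compare fragments at matched expression. That may explain much of the disagreement between repeats.

Put a strong hit, a weak hit and the tag alone on every plate, set your hit threshold beforehand and repeat on a second day. Pilot this with the original twelve, then run the sixty in two batches.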